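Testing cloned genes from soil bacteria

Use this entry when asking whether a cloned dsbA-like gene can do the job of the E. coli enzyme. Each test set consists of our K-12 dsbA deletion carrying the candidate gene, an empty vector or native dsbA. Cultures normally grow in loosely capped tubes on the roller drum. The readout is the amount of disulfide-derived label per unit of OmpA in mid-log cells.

1. Inoculate all three strains thinly into brim-full, tightly closed screw-cap tubes, and keep a rolled set. In air, OmpA largely oxidizes without DsbA, so inactive genes can appear to work.
2. Quench growing cells in cold TCA immediately after uncapping, to prevent further oxidation, and then label them.
3. Compare strains within each oxygen condition, because sealing changes metabolism. Active candidates restore label toward the native level.
4. Confirm that the empty-vector strain loses much more label when sealed, since supporting evidence is limited. If it does not, check for trapped air.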